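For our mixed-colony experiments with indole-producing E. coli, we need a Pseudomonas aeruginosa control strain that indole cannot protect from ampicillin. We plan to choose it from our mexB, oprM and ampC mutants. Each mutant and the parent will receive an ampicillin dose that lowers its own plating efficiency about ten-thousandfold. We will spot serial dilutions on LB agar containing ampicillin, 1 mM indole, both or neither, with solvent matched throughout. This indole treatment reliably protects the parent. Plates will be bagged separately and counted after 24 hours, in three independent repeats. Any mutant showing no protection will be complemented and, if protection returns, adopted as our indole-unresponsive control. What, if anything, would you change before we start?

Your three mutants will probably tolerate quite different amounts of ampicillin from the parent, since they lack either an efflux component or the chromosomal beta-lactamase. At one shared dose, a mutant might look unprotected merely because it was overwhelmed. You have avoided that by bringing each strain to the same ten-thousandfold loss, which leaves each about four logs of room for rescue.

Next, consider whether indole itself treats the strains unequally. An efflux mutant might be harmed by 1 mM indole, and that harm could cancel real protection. If so, the same mutant might be protected perfectly well at a quarter of that dose. A mutant missing one defence might instead need more indole to get enough help from the others. These are only possibilities, and the facts given cannot tell us which applies to which strain. Yet either would give you no protection at 1 mM, with protection returning on complementation, which is exactly your rule for adoption.

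Now think about the job this strain must do. You will not be holding indole at 1 mM in a mixed colony, because it builds up and diffuses away from the producers. A strain that responds at some other concentration could be rescued there, and you would wrongly credit something other than indole.

So change the screen to an indole titration. Run the parent and each mutant at 0, 0.05, 0.1, 0.25, 0.5 and 1 mM, extending to 2 mM where tolerated, both with their own ampicillin dose and without it. Choose a mutant only if its protection curve stays flat and complementation restores the response.

Enclose each concentration separately, and use a complementing vector without a beta-lactamase marker. I am confident one dose is insufficient, and all three mutants may prove responsive somewhere.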